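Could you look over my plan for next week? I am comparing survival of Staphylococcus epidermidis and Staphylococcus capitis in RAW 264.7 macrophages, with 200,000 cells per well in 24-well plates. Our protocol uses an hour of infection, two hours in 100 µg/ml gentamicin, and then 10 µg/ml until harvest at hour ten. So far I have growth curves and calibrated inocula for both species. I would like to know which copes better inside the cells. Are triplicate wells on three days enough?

That replication is a reasonable start, but drop the 10 µg/ml step. Gentamicin enters macrophages by pinocytosis, and seven hours of exposure can depress intracellular counts. If your species differ in sensitivity, you could get a highly reproducible survival difference caused entirely by the drug. Here is what I would do.

1. **Set the kill dose.** Follow both species over time in your culture medium at several gentamicin concentrations. Use the lowest that kills both completely in one to two hours.
2. **Infect.** Add about 200,000 bacteria per well for an hour, wash three times, and treat for two hours.
3. **Remove the gentamicin.** Give each well three 1 ml washes of warm drug-free medium, then lyse and plate the baseline set.
4. **Continue without antibiotics.** Add 500 µl of warm complete medium to the rest. Check that nobody has supplemented the bottle with penicillin and streptomycin.
5. **Track outside growth.** Plate supernatants after the washes, at hours six and eight, and just before harvest.
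6. **Harvest at hour ten.** Check that the monolayer is intact, then wash, lyse and count colony-forming units (CFU).
7. **Calculate.** Report percentage uptake as 100 × baseline CFU / inoculum CFU and survival as final CFU / baseline CFU.

Run a pilot first to confirm that whole-well supernatant counts remain a small fraction of lysate counts. If they climb, try a better kill and more washing, periodic medium changes, or an earlier harvest. Should you still need gentamicin throughout, use the least that works and retain drug-free wells.

I cannot tell you how large the bias would be for your staphylococci, since evidence for bacteria in phagosomes is limited. Adding your original condition to the pilot will show you. Do not trust a disadvantage that affects the more sensitive species only when gentamicin is present.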